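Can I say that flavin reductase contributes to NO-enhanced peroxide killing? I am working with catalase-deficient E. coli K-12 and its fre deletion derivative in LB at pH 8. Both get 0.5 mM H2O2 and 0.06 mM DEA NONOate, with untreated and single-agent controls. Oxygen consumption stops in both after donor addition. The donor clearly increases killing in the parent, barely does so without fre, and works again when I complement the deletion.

Yes, report that Fre contributes under these conditions. A vanished effect is suspect when a catalase mutant receives a high donor dose, around 0.6 mM, because protection by excess NO can mask a pathway that saturates much earlier. You used 0.06 mM, which stops respiration and visibly sensitizes the catalase-deficient parent, so that concern does not apply. Complementation also ties the loss to fre. For each strain, present log10[S(both) / (S(donor) × S(H2O2))], where S is fractional survival, with its uncertainty. You do not need another donor titration for this claim.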